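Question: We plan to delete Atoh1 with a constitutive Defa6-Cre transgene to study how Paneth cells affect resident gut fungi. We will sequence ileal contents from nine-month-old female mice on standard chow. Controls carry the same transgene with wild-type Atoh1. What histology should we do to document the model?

Best answer: Most people would ask about Cre toxicity, but your controls express Cre too.

I would look at your reliance on a single promoter to confine an alteration for so long. Markers often prove less exclusive in circumstances beyond their first testing, and the target gets blamed for everything. In allergic mouse lungs, an antibody used to eliminate neutrophils can cost you eosinophils as well, probably because they share its antigen.

Your possible bystanders are the other Atoh1-dependent cells. A fungal shift caused by lost mucus would pass for a Paneth effect.

With the related driver Defa4-Cre, limited evidence shows Atoh1 deletion becoming a general small intestinal secretory deficiency in older mice, with the colon preserved. Your driver may differ, so validate it at nine months. Count lysozyme, MUC2 and chromogranin A cells per crypt-villus unit against age-matched controls, including colon as a staining control for the last two. If goblet or endocrine counts fall, move the Paneth experiment to validated mice aged 6–10 weeks.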